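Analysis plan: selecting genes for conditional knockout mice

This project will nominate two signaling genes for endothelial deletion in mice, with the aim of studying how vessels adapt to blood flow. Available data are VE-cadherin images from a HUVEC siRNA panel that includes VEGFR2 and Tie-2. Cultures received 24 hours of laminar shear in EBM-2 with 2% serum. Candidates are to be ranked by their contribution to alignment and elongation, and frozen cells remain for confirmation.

No gene will be eliminated on the existing images alone, because the ranking can depend on the basal medium. Loss of VEGFR2 reduces alignment and elongation in both supplemented and unsupplemented M199, but spares them in EBM-2 with 2% serum. It could thus rank last for reasons specific to the assay. Phosphorylation will not serve as a tiebreaker, as shear induces it even where VEGFR2 is dispensable.

1. We will first obtain the missing comparison. Each candidate and a nontargeting control will be run in both media with the same donors. Cells will be seeded on fibronectin at 100,000 cells/cm², grown for 48 hours in EGM-2, and transferred to either base with 2% serum and antibiotics four hours before 24 hours at 15 dyn/cm².
2. Tie-2 knockdown must reduce both responses in both media for a run to pass. Detachment will be logged, particularly in M199.
3. Ellipses will be fitted to more than 500 outlines over at least five fields per channel. Each channel will contribute one mean elongation (major axis/minor axis), one parallel fraction and one perpendicular fraction.
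4. Each outcome will be modeled with terms for donor, medium, knockdown and medium × knockdown. The interaction equals (knockdown − control) in M199 minus (knockdown − control) in EBM-2. Pilot estimates will determine further replication.
5. Candidates that might shift shear sensitivity will also be examined at 5 and 30 dyn/cm², since excessive signaling can also reduce parallel alignment.
6. Genes will be classed as required in both media, medium-dependent, without meaningful effect in either, or unresolved. Nominations will come from the first two classes, with effects and confidence intervals reported for each medium.

The medium dependence has limited support and no known mechanism. Step 4 checks it in our cells, but cannot tell us which medium better predicts a living vessel.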